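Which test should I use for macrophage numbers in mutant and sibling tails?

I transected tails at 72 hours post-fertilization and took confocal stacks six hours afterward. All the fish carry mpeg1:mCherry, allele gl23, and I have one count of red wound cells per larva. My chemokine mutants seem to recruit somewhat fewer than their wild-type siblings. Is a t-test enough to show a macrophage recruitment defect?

No test can show that from these counts, because some red cells in gl23 are neutrophils. A mutant with normal macrophages and poor neutrophil recruitment could give the same drop.

Breed in mpx:GFP (i114) and image both channels through the tail, checking thresholds and bleed-through on single-color siblings. Score the same region in every fish, one slice at a time. Call red-only cells R, including those with swallowed green debris. Call green-only cells G, and cells with both colors throughout their cytoplasm D. Then compare genotypes using R for macrophages and G + D for neutrophils.

Under your conditions, D may be around 14% of everything labeled, against about 2% with mpeg1:GFP and mpx:mCherry. Those values come from a single lab, so calculate D/(R + G + D) for each genotype yourself. The ratio D/R tells you how much counting all red cells exaggerates macrophages.

If R really falls in the mutants, back that up with a csf1r reporter, ignoring the pigment cells it marks.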